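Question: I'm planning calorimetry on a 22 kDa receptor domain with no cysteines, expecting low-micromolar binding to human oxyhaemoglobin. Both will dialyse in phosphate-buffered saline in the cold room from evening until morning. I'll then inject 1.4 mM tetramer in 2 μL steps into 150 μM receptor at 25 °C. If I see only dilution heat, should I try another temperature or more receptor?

Best answer: Look first at the hours between preparing and measuring. Anything with active chemistry of its own can lose function in that gap, chilled or not. Cattle blood refrigerated for a working day yields weakened neutrophils, because these white cells have already begun to die.

Your chemistry is different, but it also continues in the cold. Oxyhaemoglobin autoxidises, and the resulting oxidants probably attack residues needed for binding. Above about 1 mM tetramer, overnight dialysis without reductant can make a real partner look inactive.

So repeat with new portions of both proteins, since the old ones may be beyond rescue. Dialyse them with fresh 1 mM β-mercaptoethanol, which is 70 μL of neat liquid per litre, and use that dialysate for dilutions and the full haemoglobin blank. If you have a known binder, try it against both old and protected haemoglobin. Change the temperature only if protected material also gives a flat trace.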